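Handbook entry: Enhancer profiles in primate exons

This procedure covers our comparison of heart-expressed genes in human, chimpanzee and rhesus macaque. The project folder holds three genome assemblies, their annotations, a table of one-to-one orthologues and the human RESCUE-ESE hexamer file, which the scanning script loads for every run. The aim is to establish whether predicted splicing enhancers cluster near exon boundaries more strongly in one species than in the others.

Comparisons of this sort can go wrong when each genome is searched with separately predicted motifs. A list dominated by C-rich, A-poor hexamers, as the zebrafish one is, may favour amino acids that are scarce near boundaries and so create a false species difference. Here one well-validated human list serves three closely related primates. There is no difference between lists to confound the result, and the standard scan is appropriate.

1. Extract orthologous internal coding exons on the sense strand, keeping each exon once. First and last exons have only one splice junction, and repeated isoforms would inflate the counts.

2. Keep exons of at least 150 bases in all three species. Assign 50 bases at either end to the flanks and the rest to the core, so that the regions never overlap.

3. Slide a six-base window along each region one base at a time, counting every match to the hexamer file. Skip windows containing ambiguous bases, because assembly gaps would otherwise resemble motif loss.

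4. Divide matches by the windows examined. This puts regions of unequal length on one scale, with an intact 50-base flank contributing 45 windows.

5. Pool the counts within each species and divide each flank's density by the core density. Keep the 5′ and 3′ results apart, since the two ends need not behave alike.

6. Bootstrap whole orthologous gene sets to put intervals on the species differences. Exons from one gene are not independent observations.

7. If a further control is wanted, shuffle synonymous codons and rescan. A weaker signal is unsurprising, because this control gives no credit for enhancers maintained through amino acid choice.

8. Report the values as predicted enhancer density and name the motif file. A match alone does not demonstrate activity in splicing.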